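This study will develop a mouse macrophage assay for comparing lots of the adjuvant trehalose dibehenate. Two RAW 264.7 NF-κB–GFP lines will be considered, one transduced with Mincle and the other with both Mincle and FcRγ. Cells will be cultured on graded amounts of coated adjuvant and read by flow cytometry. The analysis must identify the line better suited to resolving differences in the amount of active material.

The selection criterion will be channel capacity, the maximum information a cell's GFP can carry about dose. Peak brightness and EC50 ignore how much the responses to different doses overlap. In human U937 dectin-2 reporters, extra FcRγ improves both measures, yet raises the baseline and nearly halves capacity. That cost may not carry over to Mincle in mouse cells, so capacity will be measured before the FcRγ line is adopted.

1. Both lines will receive ten coating doses, including a solvent-only zero and extending to saturation. Incubation time and cytometer settings will be matched.

2. About 100,000 live single cells will be collected per line across the series, retaining every cell's fluorescence.

3. Fluorescence will be binned. The fraction of cells in each bin at each dose, multiplied by a probability assigned to that dose, will give the joint distribution.

4. Mutual information will be computed as H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Its maximum over the dose probabilities will be the capacity estimate.

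5. Because limited sampling biases this estimate upward, the calculation will be repeated on random subsamples of several sizes N. Capacity will be regressed on 1/N, and the intercept will be reported.

6. The whole procedure will be rerun with permuted dose labels, which should yield almost zero bits. A clearly positive value will prompt revision of the binning and bias correction.

7. Baseline, maximum GFP and EC50 will be tabulated to describe each line and set its working range.

If the FcRγ line has the higher corrected capacity, it will be used for lot testing. Otherwise, testing will proceed with the line transduced with Mincle alone.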